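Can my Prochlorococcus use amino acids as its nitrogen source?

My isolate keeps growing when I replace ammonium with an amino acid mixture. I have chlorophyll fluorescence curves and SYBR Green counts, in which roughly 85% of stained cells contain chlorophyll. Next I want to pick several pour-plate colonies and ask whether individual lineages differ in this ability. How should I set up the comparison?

Best answer: First obtain bacteria-free clones. Your unpigmented cells could be releasing ammonium from the amino acids. Pour-plate colonies often retain such bacteria, probably because they swim through agar, while liquid dilution removes support that Prochlorococcus often needs.

Keep that support behind a membrane. Prepare 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate. At 35°C, add 100,000 live Alteromonas per mL and pour. Once it sets, lay on a 0.2 µm polyethersulfone filter and immediately apply 10 µL spots averaging 5, 2.5, or 1.25 cells. Dry them completely in a laminar flow hood for 30–60 minutes, since wet spots let contaminants spread.

After four to six weeks, pick from the most dilute spots. About 1.25 colonies per spot, with 29% empty, supports clonality, whereas far fewer leaves it uncertain. Some strains will fail even with another helper.

Compare nitrogen sources only in lines that leave marine broth clear for three days and show no SYBR-stained cells lacking chlorophyll. Recheck them when the assay ends.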